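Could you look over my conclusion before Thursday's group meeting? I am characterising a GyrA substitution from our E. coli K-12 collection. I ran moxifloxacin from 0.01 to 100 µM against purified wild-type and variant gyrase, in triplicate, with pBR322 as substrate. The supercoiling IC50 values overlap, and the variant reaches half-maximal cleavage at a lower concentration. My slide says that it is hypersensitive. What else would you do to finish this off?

Hold that slide until you know how high each cleavage curve climbs. A variant that barely breaks DNA can reach half of its own small maximum very early, and moxifloxacin could still inhibit its supercoiling normally. Your results therefore fit resistance too.

1. Verify matched enzyme and DNA concentrations, comparable drug-free activity, and saturation at the top doses.
2. Requantify the linear band as a percentage of input pBR322. Do not set each curve's top to 100%.
3. Fit each replicate to baseline + A × c^h/(CC50^h + c^h), with dose c, Hill slope h, and that enzyme's own no-drug baseline.
4. Put A(variant)/A(wild type), with its uncertainty, on the slide.

A ratio near one with retained potency means sensitive. Around a fifth or less supports resistance, and your low CC50 then deserves little trust, because shallow curves locate midpoints badly. That guide rests on few variants and is not a validated threshold, so call smaller drops partial responses. Finally, compare otherwise identical K-12 strains if available, remembering that sensitive topoisomerase IV can hide resistant gyrase.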